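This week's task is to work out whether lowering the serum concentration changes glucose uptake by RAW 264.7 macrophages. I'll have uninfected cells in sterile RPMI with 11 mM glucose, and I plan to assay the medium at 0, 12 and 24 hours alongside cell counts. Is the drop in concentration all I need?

RPMI brings *B. pseudomallei* to mind. Shaken in that medium with citrate, it temporarily leaves much of the glucose outside as gluconate, so consumption has to come from the fall in both compounds added together. But my wells contain no bacteria, and macrophages import glucose directly through their transporters. What disappears has been taken up, and a gluconate assay would add nothing.

I'll multiply the glucose decrease by the medium volume, using cell-free wells as the reference, and divide by elapsed time and average cell number.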